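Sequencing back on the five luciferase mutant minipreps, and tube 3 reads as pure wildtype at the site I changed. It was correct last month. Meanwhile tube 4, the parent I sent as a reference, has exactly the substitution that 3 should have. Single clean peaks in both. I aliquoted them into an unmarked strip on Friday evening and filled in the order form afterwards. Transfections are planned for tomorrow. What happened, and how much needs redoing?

You almost certainly swapped 3 and 4 when loading the strip or filling in the form, and probably nothing needs remaking. Two neighbouring samples each gave the other's expected sequence, and 3 was correct last month. Contamination would usually give mixed peaks, and reversion wouldn't put your exact substitution into the parent.

The remaining question is whether the swap affected only the sequencing aliquots or the stock tubes too. If tube 3 is the very same miniprep that was verified last month, with its original label, the stocks are very likely fine. If you've reprepped or relabelled since, they could be exchanged. A mix-up at the facility is less likely and would also leave your stocks unaffected.

Today, check that the other reads each show their expected mutation, which rules out a wider ordering mistake such as a reversed strip. Then send fresh aliquots from stocks 3 and 4 in individually labelled tubes, filling in the form as you go. Those two reads are all I'd redo. Don't use leftovers from the strip, since they can't tell you what is in the stocks.

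Go ahead with tomorrow's transfections, including both 3 and 4, and record which physical tube went into which wells. Hold off on the analysis until the reads arrive, particularly as you'll presumably normalise everything to the parent. If 3 comes back mutant and 4 wildtype, carry on as labelled. If they come back exchanged again, relabel the tubes, reassign those wells, and check any glycerol stocks made from the same cultures. The experiment is usable either way. Only if a read is mixed or otherwise unexpected would I retransform from last month's verified DNA, sequence a single colony's prep and repeat that construct.

For future submissions, number the strip before filling it, on the tubes themselves, because cap strips can go back on either way round.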